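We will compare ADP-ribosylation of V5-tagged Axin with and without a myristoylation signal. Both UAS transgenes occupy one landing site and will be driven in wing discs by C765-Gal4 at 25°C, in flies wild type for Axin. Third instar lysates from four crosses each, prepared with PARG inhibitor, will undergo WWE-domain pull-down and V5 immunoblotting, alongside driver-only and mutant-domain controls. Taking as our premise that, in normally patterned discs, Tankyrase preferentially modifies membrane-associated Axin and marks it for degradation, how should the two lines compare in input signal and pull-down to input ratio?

Myristoylated Axin should give a weaker V5 input signal and a higher pull-down to input ratio. The shared landing site and driver should equalise transcription, while membrane targeting exposes more Axin to Tankyrase, increasing both the modified fraction and its degradation.

Could the added Axin inhibit Wingless enough to undermine our premise? That generally requires a severalfold excess, and with moderate C765 expression at 25°C and Tankyrase turnover intact, both lines should pattern normally. We will therefore compare loading-normalised inputs and ratios across the four crosses, expecting no V5 band in driver-only samples or mutant-domain pull-downs. The raw pull-down bands may look similar, because the myristoylated signal represents a larger share of a smaller pool.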